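Dear student,

Seeing cargo arrive normally in a yeast mutant's peroxisomes, a hasty reader would declare transport intact. Yet the carrier protein is so plentiful that delivery can survive a real fault, which appears once the carrier is made scarce.

Similarly, prostate cancer cells on an androgen blocker assemble RNA-protein granules late when the androgen receptor is knocked down. Harsh stress conceals the delay, probably by overriding the receptor's contribution. In both cases, generous conditions seem to keep the output normal despite a real defect.

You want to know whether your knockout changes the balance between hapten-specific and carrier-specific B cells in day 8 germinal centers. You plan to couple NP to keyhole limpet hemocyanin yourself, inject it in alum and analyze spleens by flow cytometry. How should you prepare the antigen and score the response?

Abundant NP could act like the surplus transport protein or the harsh stress. On ovalbumin, dense NP makes hapten binders so dominant that altered competition can vanish. I suspect the same on hemocyanin, which would make your gene seem irrelevant.

Make a series of conjugates with decreasing hapten density. About three and nine NP per molecule work for ovalbumin, but your much larger protein needs its own wild-type pilot. Stain for both hapten and hemocyanin binders, and seek two conjugates with opposite winners and both populations measurable. Then compare their ratio between genotypes. If the gene restrains dominance, its loss should strengthen each winner in turn.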